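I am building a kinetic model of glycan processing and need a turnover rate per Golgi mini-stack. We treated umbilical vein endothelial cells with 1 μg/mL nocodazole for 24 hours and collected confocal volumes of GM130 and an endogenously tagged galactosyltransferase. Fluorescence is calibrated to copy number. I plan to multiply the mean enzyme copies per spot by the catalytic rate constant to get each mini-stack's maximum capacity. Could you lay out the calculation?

Divide total enzyme copies by the number of mini-stacks estimated from spot lengths before applying your rate constant. In endothelial cells, roughly half the dispersed spots may be stable pairs of stacks. A paired fraction f inflates the per-spot mean by 1 + f, so your capacity could be about 1.5 times too high. Medians and watershed splitting do not reliably fix this.

1. Segment on GM130, leaving touching pairs joined.
2. Measure each object's long axis, L, and background-subtracted integrated enzyme signal. Examine bent objects, since partners often meet at an angle.
3. Establish the single-stack length, l, ideally by electron microscopy. Start from 0.6 μm, and deconvolve or calibrate your lengths against size standards.
4. Assign n = max(1, round(L/l)). Objects above about 0.9 μm then count as two. Inspect anything scoring above two for crowding or incomplete dispersal.
5. Convert signal to copies and calculate Σ copies / Σ n over the same objects in each cell.
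6. Multiply by the catalytic rate constant to get maximum capacity, and report your paired fraction with it.

Before fitting, compare against an estimate from singles alone. Pairs should be about twice as bright. If they are not, suspect misclassification or different composition and report the classes separately. Look also for short, doubly bright spots, which may be pairs seen end-on. Vary l and the threshold, and carry the resulting range into your model.

Evidence for pairing is mixed across laboratories, and the correction assumes equal content per stack. Confirm pairs in some of your own cells by super-resolution or electron microscopy, because a long spot could also be one large stack.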